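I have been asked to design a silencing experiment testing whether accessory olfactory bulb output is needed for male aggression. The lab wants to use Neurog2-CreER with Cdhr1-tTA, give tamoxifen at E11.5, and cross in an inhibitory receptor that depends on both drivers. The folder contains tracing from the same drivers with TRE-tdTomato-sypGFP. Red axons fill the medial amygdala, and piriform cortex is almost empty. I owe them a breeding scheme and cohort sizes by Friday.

My first instinct is to accept E11.5 as accessory-specific and start the power calculation. But that specificity rests on one reporter, which barely shows main bulb mitral axons even when those cells are tagged. The receptor transgene need not share that blind spot. I could impair ordinary smell and credit the behavioral change to the accessory system.

So two checks go ahead of the cohorts. I will induce the tdTomato line at E12.5, when mitral tagging peaks. If mitral axons are still missing, the empty piriform cortex in my folder tells me nothing. I will also repeat E11.5 with ROSA26-TRE-mGFP, keeping drivers and dose unchanged. Piriform fibers that trace back to labeled mitral cells would mean that the population is mixed, as I expect it is.

The receptor's own expression needs mapping too, since neither reporter can vouch for it. Friday's scheme will list these crosses first, with local delivery to the accessory bulb as a fallback. Cohort sizes can wait until I know which neurons we would silence.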